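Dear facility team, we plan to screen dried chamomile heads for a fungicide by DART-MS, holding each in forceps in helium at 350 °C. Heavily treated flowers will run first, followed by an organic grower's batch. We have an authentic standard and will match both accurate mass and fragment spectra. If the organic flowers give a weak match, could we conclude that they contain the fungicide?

Mistaken identity is the usual concern, but your standard and fragment spectra deal with that.

My hesitation is over placing something crumbly, uncovered, in a flow aimed at the instrument. Pieces can travel with the flow, settle inside and go on releasing compounds during later measurements. Here, treated florets could supply the very signal that you would blame on the grower, so a weak match wouldn't establish contamination.

Even intact dried leaves can scorch and drop particles into a DART inlet, as loose powders do. I suspect chamomile will too; a blank and a look at the interface after a treated sample would test for it.

Please bring 7 cm cellulose filter discs. We'll fold each twice into a cone, load 10 mg of flower at the tip, and clamp it closed on the gas axis for 30 seconds. The paper should retain the florets while passing the fungicide, which we'll confirm with treated material. We'll run the organic batch only after an empty cone reads clean.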